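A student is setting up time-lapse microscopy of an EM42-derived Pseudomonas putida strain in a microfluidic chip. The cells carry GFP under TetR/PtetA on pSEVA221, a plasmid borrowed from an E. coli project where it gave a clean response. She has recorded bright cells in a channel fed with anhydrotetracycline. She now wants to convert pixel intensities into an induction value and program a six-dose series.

Start with what the camera collects. After the image background is removed, a cell's mean intensity is autofluorescence, A, plus GFP signal. Empty-vector cells therefore give E = A, untreated cells give U = A + G₀, and treated cells give I = A + G₁. Subtraction isolates the promoter's contribution:

Fold induction = G₁/G₀ = (I − E)/(U − E).

Her bright channel supplies only I, so it cannot show that the inducer did anything. Nor can she borrow a small G₀ from E. coli. This cassette can run almost flat out in untreated P. putida despite its low copy number. She should anticipate G₀ ≈ G₁, a ratio near one, and six doses that all look alike.

She should first image empty-vector, untreated and fully induced cells of both species at zero, one and two hours, using fixed, nonsaturating exposures and median cell intensities. The dose series is worthwhile only if the treated and untreated distributions separate. Otherwise, the regulator needs replacing or retuning.

This expectation rests on limited evidence. Results vary among labs, and some cassettes with this same name do switch in P. putida, so her exact plasmid must settle it.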